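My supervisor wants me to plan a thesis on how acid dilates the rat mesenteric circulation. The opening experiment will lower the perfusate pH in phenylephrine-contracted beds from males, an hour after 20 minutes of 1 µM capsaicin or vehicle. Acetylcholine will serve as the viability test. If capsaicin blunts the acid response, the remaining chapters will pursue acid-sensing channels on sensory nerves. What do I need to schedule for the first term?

The later chapters all rest on capsaicin affecting only nerves, and in this bed it does more. The CGRP it releases opens endothelial pannexin-1 channels, leaving almost no acetylcholine-evoked nitric oxide (NO) after an hour. My viability test would pass anyway, because a prostanoid has taken over. If acid needs endothelial NO, I could spend years on the wrong cell.

So I will start by measuring the NO component in capsaicin and vehicle beds, at the time I would lower the pH. I need 10 µM indomethacin for 15 minutes and continuously afterward, then 70 mM KCl replacing equimolar sodium, then 100 nM acetylcholine for one minute. KCl removes hyperpolarization-dependent relaxation, but without indomethacin the loss stays hidden. I will divide the pressure fall by the KCl-induced rise and multiply by 100.

If relaxation holds, I can continue. If it drops, I will give the NO donor SNAP, 300 nM for two minutes. Poor relaxation sends me back to troubleshoot the muscle or preparation, and normal relaxation means an endothelial deficit.

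Given a deficit, I will first try acid with indomethacin and 100 µM nitro-L-arginine, allowing at least 45 minutes for the latter. At matched phenylephrine tone, I will subtract relaxation after capsaicin from relaxation after vehicle. The subtraction has not been validated, but a remainder would favor nerves. No remainder would be ambiguous, since nerves could act through NO.

Next comes confirmation without capsaicin. I will test CGRP receptor involvement with 300 nM CGRP(8–37). As that does not identify the source of receptor activation, I also want denervation: 10% phenol in ethanol on the superior mesenteric artery for 20 minutes under anesthesia, compared with saline shams seven days later. Phenol damages sympathetic fibers too, so I will read the two experiments together.

I will apply for surgical approval now, write "capsaicin-sensitive" in my drafts, and commit to the channel chapters once the independent evidence supports nerves.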